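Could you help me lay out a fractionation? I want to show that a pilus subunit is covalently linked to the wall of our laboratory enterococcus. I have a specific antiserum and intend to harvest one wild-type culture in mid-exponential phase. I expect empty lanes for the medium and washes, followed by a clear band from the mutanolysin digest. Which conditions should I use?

Your most important addition is a second culture, of a strain with every sortase deleted, including the pilus sortase. EbpC in Enterococcus faecalis can produce the lanes you expect without any sortase, so the wild type alone cannot make your case.

Grow the two strains side by side and keep their media. Give separate cell aliquots 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), plain buffer, or mutanolysin in 0.5 M sucrose with protease inhibitors. Blot everything together, equalizing loads by optical density times culture volume. Probe a wash-extractable protein to check extraction and a cytoplasmic protein to check for lysis, and fix any lysis before interpreting.

Redistribution into the mutant's medium or washes supports sortase-dependent anchoring, even alongside a strong digest band. Should the strains match, pursuing a covalent link would mean testing SDS-boiled purified walls and then obtaining chemical proof. Plan to report tight cell association, and strengthen that wording only when the evidence arrives.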